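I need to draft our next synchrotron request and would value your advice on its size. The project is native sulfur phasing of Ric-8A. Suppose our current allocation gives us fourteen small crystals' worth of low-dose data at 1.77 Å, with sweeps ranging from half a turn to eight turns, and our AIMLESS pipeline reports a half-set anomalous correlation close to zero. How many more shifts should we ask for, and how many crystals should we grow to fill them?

You may need no further shifts, and that AIMLESS result cannot tell you. For weak Ric-8A data, a run with mostly default settings can erase a usable anomalous signal and leave SHELXD with almost no true sites. The identical observations put through phenix.scale_and_merge show a strong correlation and reveal some nine-tenths of the sulfurs. Size the request after the following work.

1. Go back to the unmerged files for all fourteen crystals. The merged AIMLESS output will not do, and BLEND synthesis would only call AIMLESS again.

2. Combine them in phenix.scale_and_merge. Because your sweeps are so unequal, change minimum_datafile_fraction from 0.30 to 0.05.

3. Leave the individually weak sets in unless some subset is plainly superior. Cell variation of about 1.5% does not call for pruning Ric-8A data.

4. Record the half-set anomalous correlation, multiplicity and overall I/σ from Phenix, with Friedel mates counted separately.

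5. Run SHELXC/D for up to 10,000 trials, truncating where d″/σ reaches about 1.3–1.4. Seek an isolated group of high scores on the CCall against CCweak plot, then confirm it with density modification.

6. If the signal is good but no solution emerges, change the search first. PRASA is an option, as is phenix.autosol with all data to 3.4 Å enforced.

Should the new merge still be weak, use its statistics for a rough budget. Ric-8A merges fail with multiplicity and I/σ both around 60–70, and solve at roughly 250 and 125 or higher, respectively. Going from a multiplicity of 65 to 250 means nearly four times the observations in total. Treat that as a planning estimate, since better crystals may contribute as much as extra turns.

If the sites are confirmed, drop the phasing request. If the Phenix merge lacks signal, ask for enough time to take long, low-dose helical sweeps of 4–16 turns from your best, most isomorphous crystals.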